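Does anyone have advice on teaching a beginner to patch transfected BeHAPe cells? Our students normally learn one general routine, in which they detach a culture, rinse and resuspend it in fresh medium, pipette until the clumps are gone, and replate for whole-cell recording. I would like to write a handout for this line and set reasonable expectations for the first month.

**Best answer:** Teach the student to use conditioned medium from the first rinse to the final plating. With your general routine, BeHAPe cells bleb and become unpatchable, and a beginner could easily blame their own hands. Conditioned medium keeps the membranes smooth.

Put the recipe at the top of the handout, since it needs more than a week. Culture BeHAPe cells in a 100 mm dish with IMDM and 10% fetal calf serum until one week past confluence. Collect the liquid, filter it at 0.22 µm and store it at 4 °C.

Rewrite the declumping step too. If the force of pipetting is a second trigger, and the odds are that it is, vigorous mixing will cost usable cells. One option is to pour the suspension through 10 µm nylon mesh and follow with minimal, slow pipetting. The student can record the next day, examining each cell's outline before approaching it.

Explain that even careful workers get only a modest yield from this line, and make starting the medium their first day's task.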